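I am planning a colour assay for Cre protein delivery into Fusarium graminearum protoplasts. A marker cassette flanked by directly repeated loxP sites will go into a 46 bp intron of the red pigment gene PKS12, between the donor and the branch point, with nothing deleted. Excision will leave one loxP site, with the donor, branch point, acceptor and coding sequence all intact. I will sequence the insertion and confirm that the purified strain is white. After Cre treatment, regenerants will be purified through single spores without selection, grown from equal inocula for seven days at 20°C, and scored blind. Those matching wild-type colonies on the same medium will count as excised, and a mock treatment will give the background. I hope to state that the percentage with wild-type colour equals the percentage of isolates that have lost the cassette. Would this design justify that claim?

The claim requires that coloured isolates have lost the cassette and that isolates which have lost it become fully coloured. The first half is well protected. You will confirm that the starting strain is white, the mock will measure spontaneous recovery, and single-spore purification will resolve mixtures of nuclei. Equal inocula, a common medium and blind scoring should keep ordinary variation in pigment manageable.

The second half depends on an allele that none of your controls contains. Excision leaves a 34 bp loxP site, turning a 46 bp intron into one of at least 80 bp. That length is not unreasonable for Fusarium, but it is a large change to a compact intron. The inverted repeats of loxP can also fold into a hairpin in the RNA, and in one orientation its spacer contains GTATGC, which resembles a fungal splice donor. Keeping the original donor, branch point and acceptor therefore does not guarantee that they will be used efficiently, though findings on whether such scars impair gene function are mixed across labs.

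If splicing suffers, the transcript may retain the intron or be joined at the wrong position, reducing the amount of functional PKS12. A correctly excised isolate could then be pink or white, and your rule would count it as unexcised. The wild type would still be red and the mock white, so neither would warn you. You would underestimate excision, and might even decide that successful Cre delivery had failed. The scar could also be harmless, especially if the enzyme is made in excess, but its sequence cannot settle that.

So the design does not yet justify equating the two percentages. Before the delivery experiments, obtain a strain carrying exactly the single-loxP allele, identified by PCR and sequencing without regard to colour, and grow it beside the wild type and white parent under your scoring conditions. If it reliably matches the wild type, your claim is reasonable. If it is paler but distinct from the parent, make it your colour standard, and if it is white, move the insertion before going further.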